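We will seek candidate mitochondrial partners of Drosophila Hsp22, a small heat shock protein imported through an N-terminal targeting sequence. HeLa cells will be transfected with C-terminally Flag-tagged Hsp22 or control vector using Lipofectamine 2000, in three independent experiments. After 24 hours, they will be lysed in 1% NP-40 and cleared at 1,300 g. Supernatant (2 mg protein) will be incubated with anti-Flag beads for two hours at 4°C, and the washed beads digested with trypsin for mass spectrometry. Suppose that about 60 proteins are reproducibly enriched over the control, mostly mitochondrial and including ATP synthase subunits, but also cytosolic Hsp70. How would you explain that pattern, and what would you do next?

Your C-terminal tag leaves the targeting sequence free, and mitochondrial import signals generally work across animals, so most Hsp22 should reach the matrix. There it can meet abundant proteins such as ATP synthase subunits. Because 1% NP-40 opens mitochondria, that pool will be available to the beads.

I would first consider whether the associations formed after lysis, since a chaperone then has two hours with proteins from every compartment. If that dominated, though, I would expect many abundant cytosolic proteins in the list. A mostly mitochondrial set argues against it, although it could account for individual hits. Hsp70 has an equally ordinary explanation: it binds mitochondrial precursors before import, and transient overexpression probably leaves some Flag-tagged precursor in the cytosol. A small pool would suffice for detection, so Hsp70 does not imply general mistargeting.

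The gentle clearing spin also deserves thought, because it leaves aggregates and incompletely dissolved membrane fragments that could travel with Hsp22, and an empty vector would not control for that. The detergent should dissolve most mitochondrial membrane, so I would expect this to add some passengers without creating the whole pattern. Several ATP synthase subunits may also represent just one contact with the complex.

I would read the result as a reasonable list of candidate mitochondrial partners or clients, direct or indirect, with Hsp70 most likely bound to precursor or acquired in the lysate. Next, confirm matrix localisation by imaging and protease protection, and blot for precursor and mature forms. Then repeat the pull-down from isolated, protease-treated mitochondria with a harder clearing spin and matrix-targeted Flag-GFP as the control. Real matrix partners should persist while Hsp70 falls. Confirm the best hits by reciprocal pull-down or crosslinking before lysis, ideally also in fly cells, and test whether Hsp22 affects ATP synthase activity.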